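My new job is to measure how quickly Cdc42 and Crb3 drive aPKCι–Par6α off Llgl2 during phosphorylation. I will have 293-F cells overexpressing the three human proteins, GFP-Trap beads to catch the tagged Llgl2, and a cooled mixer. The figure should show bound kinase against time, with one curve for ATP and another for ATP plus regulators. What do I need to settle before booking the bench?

I need a baseline that stays put, and freshly washed beads won't give me one. Even at 16 °C, ATP takes off about four-fifths of the aPKC–Par6 in the first few minutes, so my two curves would sit nearly on top of each other.

Mg-ADP preloading opens the gap. I'll incubate the beads with 10 µM ADP in 10 mM MgCl2 at 16 °C before adding 100 µM ATP. The stimulated tubes will also get 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM Crb3 peptide. Neither ATP nor regulators release much from preloaded complex separately, but together they clear it in roughly 15 minutes.

My best guess is that ADP restores a slow product-release step, although simple competition with ATP could also account for the suppression. I'll label the result as complex dissociation.

First I'll split one batch between mock and ADP treatment, give each ATP with and without regulators, and blot at 2.5 and 15 minutes. If ADP blocks the early loss and regulators overcome the block, every time course gets preloaded.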